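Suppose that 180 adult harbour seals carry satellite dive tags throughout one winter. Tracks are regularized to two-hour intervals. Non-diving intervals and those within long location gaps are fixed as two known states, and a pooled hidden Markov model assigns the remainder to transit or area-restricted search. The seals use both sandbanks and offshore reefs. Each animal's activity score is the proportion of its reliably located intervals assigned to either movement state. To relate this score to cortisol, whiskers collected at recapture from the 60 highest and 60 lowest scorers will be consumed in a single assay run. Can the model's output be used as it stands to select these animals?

The whiskers can be used only once, so we want to know which errors could change the ranking. We write the score as transit intervals plus search intervals, divided by reliably located intervals.

The obvious worry is the pooled model. Seals working offshore reefs may move quite differently from those around sandbanks, and shared step-length and turning distributions could mislabel search as transit in one group. But if we move an interval from search to transit, our numerator stays the same. Non-diving and gap intervals were fixed beforehand, and every remaining interval must receive one of the two movement labels. Our score is therefore simply the fraction of reliably located intervals with diving, whatever the fitted model does. Distortion of turning angles by two-hour regularization drops out for the same reason.

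Next we look at the denominator. Long gaps are excluded, so a poorly transmitting tag does not automatically make its seal look inactive. Gaps could still fall disproportionately during diving, so let's try some illustrative numbers. A seal diving in 80% of intervals that lost a tenth of those, and none of its others, would score 72 over 92, or about 78%. Shifts like that could swap neighbours at a cutoff, but with 60 animals separating our groups they are unlikely to exchange high scorers with low ones.

Finally, sandbanks and reefs may offer different opportunities to haul out. That would produce real differences in time spent diving, which bears on how we interpret a cortisol association without making the scores wrong. A whole winter also averages over many tides and spells of weather.

We can use the output as it stands to select the 120 animals. Confusion between transit and search poses no risk to this ranking, and the remaining risk of misselection is small.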